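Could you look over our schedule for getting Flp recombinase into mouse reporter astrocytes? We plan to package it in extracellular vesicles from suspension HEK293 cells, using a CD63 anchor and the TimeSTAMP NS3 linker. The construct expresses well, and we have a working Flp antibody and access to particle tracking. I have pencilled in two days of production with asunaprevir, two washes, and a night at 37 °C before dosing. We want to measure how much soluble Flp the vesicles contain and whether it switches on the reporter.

The change that matters most is to take asunaprevir out of production. Vesicles made with it are likely to hold plenty of fusion and almost no soluble Flp, and neither washing nor a warm night can be expected to rescue them. The uninhibited linker appears to cut slowly enough that some cargo is sorted while still anchored.

1. Transfect your main cultures and keep them drug-free through purification. Alongside them, grow one flask in 3 µM asunaprevir as an uncleaved reference and one expressing unanchored Flp. Low doses and pulses are untested, so use them only if they outperform the drug-free flasks.

2. Collect at about 48 hours, purify, and count particles. Use or freeze the vesicles straight away.

3. Blot cell lysates and equal particle numbers, locating the fusion from the reference and free Flp from the unanchored lysate. Calculate free/(free + fusion), but pick the condition with the most free Flp per particle.

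4. Compare one aliquot held for 24 hours at 37 °C with a time-zero aliquot. This advice rests on limited blot evidence with Cre, and Flp could differ. Unless the free band grows, regard cleavage as final at isolation.

5. Digest vesicles with protease, with and without detergent. Luminal Flp should survive only when detergent is absent.

6. If free Flp is scarce, change production and start a fresh batch. I would reclone with the Synechocystis DnaB mini-intein, using C1A to block N-terminal cleavage and S155D to favor release.

7. Assess delivery separately, since well-loaded vesicles can remain trapped in endosomes. Titrate chloroquine around 50 µM, watch astrocyte viability, and read the reporter at 48 hours. Fusogen-bearing Cre vesicles on Cre reporter cells offer a positive control for delivery. Of the two linkers, only the intein has been shown to deliver active cargo, and it needs chloroquine to do so.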